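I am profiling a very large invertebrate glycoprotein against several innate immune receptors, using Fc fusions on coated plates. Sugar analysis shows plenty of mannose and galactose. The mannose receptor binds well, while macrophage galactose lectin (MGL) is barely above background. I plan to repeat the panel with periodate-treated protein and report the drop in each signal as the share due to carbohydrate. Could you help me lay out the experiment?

Make a separate prediction for each receptor, because some signals may climb. Periodate cleaves vicinal diols and spares residues without them, such as 3-substituted galactose or GalNAc. Mannose receptor binding should fall as exposed sugars are damaged. Weak MGL binding despite abundant galactose could instead become substantial, possibly because surviving inner residues become reachable. That explanation is unproven, and the direction may vary with protein and dose.

1. Coat equal amounts of native, mock-treated, oxidized, and PNGase F-digested protein, using several periodate concentrations.
2. Add an enzyme-free digestion control. PNGase F leaves O-glycans and core α1-3-fucosylated N-glycans, so MGL binding may stay level after digestion even if oxidation raises it.
3. Probe parallel wells with labeled lectins of several specificities to see which sugars remain.
4. If MGL gains, test the other Fc fusions on that preparation and MGL on an oxidized nonbinding glycoprotein. A selective gain argues against stickiness.
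5. Reduce residual aldehydes, then check that EDTA and competing GalNAc suppress the new binding.

Describe both treatments as partial, and drop the subtraction. The remaining signal may still depend entirely on carbohydrate.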